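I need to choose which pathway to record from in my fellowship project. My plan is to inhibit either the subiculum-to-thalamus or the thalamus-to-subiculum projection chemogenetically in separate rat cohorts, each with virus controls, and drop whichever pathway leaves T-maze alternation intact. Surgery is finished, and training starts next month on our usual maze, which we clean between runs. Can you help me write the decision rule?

Do not drop a pathway because scores on your usual maze are normal. Partly inhibited rats can compensate with visual and tactile differences between the arms, which survive cleaning. Your rule needs a condition that makes these cues unreliable.

Get a symmetrical cross maze that rotates, and surround it with clear landmarks. After roughly twelve standard sessions, give at least four drug-free sessions with rotation. Run the sample from south with north blocked, remove the rat, and turn the maze 90° or 180°, varying angle and direction unpredictably. Block whichever arm now points north, start from south again, and bait the room location opposite the sample. Then test both versions under ligand and vehicle, counterbalanced and with equal delays and handling.

Advance a pathway if it shows a virus-by-drug interaction reflecting impairment in either version. Set it aside only if controls stay well above 50% with rotation and Bayes factors favor no effect there too. Otherwise, call it unresolved. In the proposal, avoid claiming that the pathway handles landmarks specifically, since directional cues remain and rotation may simply be harder.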